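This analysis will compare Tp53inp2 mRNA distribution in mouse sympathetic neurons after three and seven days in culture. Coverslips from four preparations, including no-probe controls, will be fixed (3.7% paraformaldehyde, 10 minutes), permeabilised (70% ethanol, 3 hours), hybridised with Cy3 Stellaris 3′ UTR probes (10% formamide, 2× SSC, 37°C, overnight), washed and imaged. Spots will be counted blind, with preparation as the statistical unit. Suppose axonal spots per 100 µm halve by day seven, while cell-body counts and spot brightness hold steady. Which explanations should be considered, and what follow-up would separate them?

Let's follow the transcript from the cell body to the final count. Steady somatic counts argue against a large fall in expression, provided the spots are resolvable. The RNA then enters axons, spreads along them and eventually decays, and we divide what remains by length. Sympathetic axons could easily double their total length between days three and seven, which would halve the density with no loss of RNA per neuron. Accumulation in distal tips outside our fields could contribute too.

Next, could the RNA be present but uncounted? Packing two molecules into each spot would halve the count but raise brightness, while poorer probe access should generally dim the spots. We see neither. Complete masking or loss of the probed UTR is possible, but it would have to affect half the axonal molecules while sparing the rest, so we rank it lower.

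Finally, we trace the axons. Older ones bundle, but scoring a bundle as one axon would raise the apparent density, so that cannot explain the fall.

We can therefore read this as a real drop in axonal density, with dilution by growth the first candidate, followed by reduced delivery or faster local decay. We should trace sparsely labelled whole neurons at both ages and count spots from soma to tips. Unchanged axonal totals would indicate dilution or redistribution, whereas lower totals would indicate less delivery or more decay. In compartmented cultures, a metabolic pulse-chase would separate arrival from disappearance, and second-colour coding-region probes would check for UTR loss.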